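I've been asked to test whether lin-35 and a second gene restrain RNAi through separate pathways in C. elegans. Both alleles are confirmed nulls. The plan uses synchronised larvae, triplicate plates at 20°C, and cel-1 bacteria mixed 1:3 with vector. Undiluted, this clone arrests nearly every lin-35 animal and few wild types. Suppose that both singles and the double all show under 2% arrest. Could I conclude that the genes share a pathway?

Residual gene activity is the standard trouble with pathway arguments, but these are nulls, so I can put that aside.

What bothers me is that I would be inferring equality from readings at the bottom of a scale. Where an effect appears only beyond some critical level, subjects that just miss it and subjects that miss it widely give the same zero. Nor does a full response at full dose guarantee any response at a quarter dose, since the original margin may have been tiny.

The wild type's near indifference suggests that cel-1 is marginal to start with, and lin-35 probably only just gets enough knockdown to arrest. At 25%, a considerably more sensitive double might grow too. I could end up putting two independent genes in one pathway, when all I had shown was that the food was too weak to compare them.

I need to work much nearer full strength. A 2:1 mixture of cel-1 to vector can be enough to bring lin-35 down to roughly 5% arrest, with an enhanced double still around half. I can't count on that exact window from such sparse evidence, so I'll equalise culture densities and try 100%, 85%, 75%, 67% and 50% on the more sensitive single mutant.

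I'll take the strongest mixture that leaves about 5–20% arrested. I have no use for a half-maximal baseline when I'm only looking upward. Then I'll test all three genotypes on one batch of plates, each with a vector-only control. If all three are still near zero, I'll raise the cel-1 fraction and repeat before saying anything about pathways.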